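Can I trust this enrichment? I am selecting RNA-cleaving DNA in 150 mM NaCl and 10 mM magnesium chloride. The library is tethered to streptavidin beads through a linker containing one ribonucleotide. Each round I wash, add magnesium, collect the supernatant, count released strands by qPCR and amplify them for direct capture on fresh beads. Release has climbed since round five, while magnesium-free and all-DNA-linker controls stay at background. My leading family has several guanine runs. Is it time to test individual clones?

Best answer: Yes, go ahead with the clones.

Guanine runs in a salty buffer would worry me if you were recovering your winners by cutting a shorter band from a urea gel. Cations carried into the loading buffer can let such strands fold compactly despite the urea, so that intact molecules run with the product and get amplified. People selecting that way need to chelate, desalt, heat and load immediately, and then confirm that the strand has broken.

Your strands, however, are collected from the supernatant and counted by qPCR. Nothing in that cycle rewards fast migration, so this route to false enrichment is closed and your workup can stay as it is. Your controls also address the usual concern with beads, which is strands leaking off without being cut.

Order a few members of each abundant family, tether them as before and measure release over time. Divide the released copies by the copies initially bound, subtract the magnesium-free background, and fit the curves to rank the clones. Keep the guanine-rich family on your list, since real catalysts can have such runs.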